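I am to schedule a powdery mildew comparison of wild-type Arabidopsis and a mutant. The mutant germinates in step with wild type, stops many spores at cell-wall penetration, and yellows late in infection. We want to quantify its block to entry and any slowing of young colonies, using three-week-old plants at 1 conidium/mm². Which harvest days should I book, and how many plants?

Unequal plant age would be most people's first worry, but these lines germinate together. The yellowing gives me more pause, because stopping the clock before a slow effect arrives makes it seem absent. Plasmid rescue of bacterial mutants in bean leaves can be overlooked that way, possibly because altered gene expression delays it. With mildew, sparse early scoring can miss resistance tied to late necrosis, which calls for heavy inoculation and a day-seven count.

For that to catch me, though, the resistance being measured must act late. Mine acts at entry, within roughly the first day, and isolated young colonies are exactly what I need to see.

I'll keep the sparse design, scoring penetration on day two, hyphal length through day four and conidiophores per colony on day five. I'll book ten plants per genotype per harvest, plus an independent repeat.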